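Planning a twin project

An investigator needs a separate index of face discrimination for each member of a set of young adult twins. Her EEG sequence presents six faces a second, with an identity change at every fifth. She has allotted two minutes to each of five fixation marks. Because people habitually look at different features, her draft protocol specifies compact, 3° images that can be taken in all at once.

Use faces about 6.7° tall or somewhat larger, since individual detection reaches its plateau there. Compact images sacrifice much of the identity response with no evident removal of fixation effects. Under the draft protocol, only around 15% of participants could be expected to reach significance at every mark, against roughly two thirds with adequate faces. Twins might then appear to differ through noise alone, despite clear base-rate responses.

Retain the five marks, covering both eyes, the nose, the mouth and a point just under the nasion. Should only one fit the session, choose the last. Its superiority is uncertain, so check it with repeated pilot recordings.

For recruitment, raise the per-condition detection rate to the number of conditions. Thus 0.85^5 conservatively predicts a little under half with complete detection. Judge each condition on summed oddball harmonics from occipitotemporal channels, with base multiples removed, requiring an amplitude more than 1.64 noise standard deviations above the local noise mean. Record again at other marks before labeling either twin a weak discriminator.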